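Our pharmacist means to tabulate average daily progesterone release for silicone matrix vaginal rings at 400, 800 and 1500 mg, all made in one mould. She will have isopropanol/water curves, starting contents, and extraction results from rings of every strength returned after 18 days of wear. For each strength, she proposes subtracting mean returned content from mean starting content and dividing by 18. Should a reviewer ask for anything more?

Her calculation is sound. Dose tables for such rings go wrong when someone fills in the higher strengths by scaling from drug content or solvent release. From 375 to 1500 mg, release into isopropanol/water rises about threefold, yet release over 18 days of wear scarcely moves, so scaled entries come out too high.

Here, every strength has its own returned rings. Each entry measures what left the silicone during use, and the solvent curves never enter the arithmetic. Any levelling off is already contained in her numbers, leaving nothing to correct.

She should calculate (starting content − returned content)/18 for each strength and report it in milligrams per day, with the usual uncertainty and number of rings. The heading should say that this is an average over the wear period. Similar values in all three rows would be expected, and would be no reason to repeat the extractions.

Approve the plan as written and let her complete the table.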